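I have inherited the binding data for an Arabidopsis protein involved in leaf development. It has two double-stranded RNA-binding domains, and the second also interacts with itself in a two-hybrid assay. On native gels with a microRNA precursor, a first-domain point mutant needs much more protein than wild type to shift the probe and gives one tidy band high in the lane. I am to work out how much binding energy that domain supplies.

I can't assume that tidy band is 1:1. Disabling a domain in a self-associating protein can enlarge the complex while weakening binding, apparently through multimerization, so my Kd ratio might mix assembly with RNA contact. I'll size both complexes by gel filtration at three or more protein concentrations spanning their binding transitions. A steady peak suggests a defined complex, while climbing mass suggests multimers. Only if stoichiometries match will I assign the domain ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Otherwise, I'll report apparent Kd values with the sizes beside them.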